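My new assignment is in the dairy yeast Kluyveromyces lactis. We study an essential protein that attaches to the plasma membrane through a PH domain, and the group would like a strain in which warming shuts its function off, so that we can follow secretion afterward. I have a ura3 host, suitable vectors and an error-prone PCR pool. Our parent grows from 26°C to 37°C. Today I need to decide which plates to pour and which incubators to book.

The standard plan is to compare 26°C with the hottest temperature the parent tolerates, but that misses any mutant whose defect is offset by the cell's response to heat. In Saccharomyces cerevisiae lacking BOI2, some full-length boi1 mutants fail at 35°C and grow again at 37°C. Increased PI(4,5)P2 may be propping up their PH domain. The mechanism is unproven, and I have no evidence that K. lactis does the same. Still, my protein binds membranes too, and a couple of extra plates will let me check.

I will put the pool on a K. lactis centromeric vector, since the boi1 alleles turned up on plasmids and never by integration. The host needs the chromosomal gene and any redundant paralog deleted, with a wild-type URA3 plasmid keeping it alive until I counterselect on 5-FOA at 26°C.

The booking matters most. I want 26°C, 33°C, 35°C and 37°C, each confirmed by a thermometer where the plates will sit. I will copy every master plate to all four and look after two days. My rule will be to keep a colony if it grows at 26°C and fails at any warmer setting. Growth at 37°C will not cancel failure at 35°C. I expect hits to be scarce, so I will prepare many thousands of colonies.

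Each candidate then gets a dilution series next to the parent at every temperature, and that profile sets its shutoff condition. I will check that the normal gene rescues it, sequence it, and remake the mutation in the same vector. If we later add a fluorescent tag or trim the protein, I will repeat the profile.

The secretion assays must use the temperature verified for that allele, with no extra degrees added for good measure. If we go on to select suppressors, I will include empty vector so that a warm-running incubator cannot pass for genetic rescue.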